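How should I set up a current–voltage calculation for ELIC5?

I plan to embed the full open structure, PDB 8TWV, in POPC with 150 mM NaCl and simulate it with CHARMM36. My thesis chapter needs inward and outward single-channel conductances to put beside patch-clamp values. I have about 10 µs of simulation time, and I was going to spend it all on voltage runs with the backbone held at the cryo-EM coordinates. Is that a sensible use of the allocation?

Spend about 4 µs of it letting the protein relax first. ELIC5 conducts about equally in both directions in recordings, but when held at its deposited coordinates it gives the right outward conductance and only about a quarter of the inward conductance. Longer runs would just measure that false rectification more precisely.

Use this schedule instead.

1. Hold the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns, and equilibrate for 25 ns.
2. Run four replicates of about 1 µs with no backbone restraints and no voltage. Keep the agonist bound with 0.25 kcal/mol/Å² restraints. This is the stage that changes your answer, so don't shorten it.
3. Wait for the RMSD to plateau, which takes 500–600 ns, and choose at least two later snapshots that are still open. The ELIC5 pore narrows but remains hydrated and conducting.
4. Restrain each backbone to its own snapshot at 5 kcal/mol/Å². Make sure the reference file no longer points to 8TWV.
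5. For each snapshot, run three 150 ns replicates at each of 0, ±100 and ±250 mV.
6. Fit the inward and outward current–voltage slopes separately, and compare each with recordings.

Expect inward conductance to rise about fourfold, to near the experimental value, and the outward-to-inward ratio to drop by more than half. Some rectification will remain, because outward conductance now comes out roughly 75% too high.

The artifact comes from the extracellular domain. Its lateral fenestrations are probably too narrow in the deposited model to supply the pore, although Na+ trapping at their acidic residues could also explain it. Deleting the domain removes the rectification but inflates conductance, so keep the whole protein.

With two snapshots, the voltage runs cost 4.5 µs and the whole job stays under 9 µs. Queue the four relaxation runs first.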